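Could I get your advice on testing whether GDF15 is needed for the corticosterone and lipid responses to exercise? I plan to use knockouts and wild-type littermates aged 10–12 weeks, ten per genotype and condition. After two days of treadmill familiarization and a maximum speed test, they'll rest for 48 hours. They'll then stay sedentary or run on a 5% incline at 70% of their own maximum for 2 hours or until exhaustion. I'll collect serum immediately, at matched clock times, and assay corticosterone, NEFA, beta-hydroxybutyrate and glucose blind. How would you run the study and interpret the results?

The straightforward reading is that, if GDF15 is needed, running will raise corticosterone, NEFA and beta-hydroxybutyrate in wild types and raise them less in knockouts. If it is dispensable, both will respond similarly. So the comparison you want is the genotype-by-exercise interaction in a two-way model.

What gives me pause is that each mouse gets its own speed and may stop early, so could the genotypes end up doing different amounts of exercise? That would require a systematic difference in maximum speed or endurance, since individual variation only adds scatter. Young, chow-fed Gdf15 knockouts are broadly normal animals, and I see no strong reason to expect a large gap from their littermates. These hormonal and fuel responses also track relative intensity, which is exactly what running at 70% of individual maximum matches. A single fixed speed would make the less fit mice work harder. Duration is capped at two hours, and a few minutes' difference in such a long run is unlikely to erase a response. You'll have speeds and run times anyway, so report them by genotype.

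I'd therefore run it as planned. Randomize within litter and sex, keep the treadmill operator blind, and use one exhaustion criterion. Put sedentary mice on a stationary treadmill without food for the same period. Run early in the light phase, when basal corticosterone is low, and bleed within two or three minutes of handling. Measure serum GDF15 too, to confirm that the run raised it in wild types.

A blunted rise in knockouts would mean that GDF15 contributes to that response, and an absent rise would support a requirement. Similar rises, with a reasonably narrow confidence interval on the interaction, would mean it is dispensable under these conditions. Read glucose alongside these as context for fuel demand. The design is sound, and those interpretations stand.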